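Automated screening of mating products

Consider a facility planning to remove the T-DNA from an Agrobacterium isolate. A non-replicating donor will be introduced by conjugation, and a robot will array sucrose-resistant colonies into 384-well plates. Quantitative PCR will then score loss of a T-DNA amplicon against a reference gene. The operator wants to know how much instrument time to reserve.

Confirm integration by junction PCR before booking the robot. Suicide donors can give no detectable crossovers, and neither throughput nor stronger counterselection creates them. This is known for the Chry5 T-DNA and is worth checking in other isolates.

Include a plasmid-free mock mating and a mating with a mobilizable replicating plasmid of the same resistance. Growth from the first calls for different selection, while few colonies from the second call for better delivery. When both controls pass without integrants appearing, try a replicating donor carrying a selectable, colored cassette before arraying anything.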